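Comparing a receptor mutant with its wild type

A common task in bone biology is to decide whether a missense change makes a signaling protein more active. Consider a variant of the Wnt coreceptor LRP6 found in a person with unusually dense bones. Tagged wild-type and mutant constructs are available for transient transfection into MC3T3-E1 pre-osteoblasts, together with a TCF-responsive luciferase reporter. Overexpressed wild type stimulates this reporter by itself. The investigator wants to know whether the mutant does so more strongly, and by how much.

Read the reporter early, at about 9 hours, or lower the receptor plasmid dose until the response is below its maximum. The customary 24 to 48 hours allows overexpressed protein to saturate the response. The stronger variant stops gaining, the weaker one draws level, and a roughly threefold difference can disappear. This can happen even when a protein must travel to the membrane and signal through intermediates.

1. Transfect 24-well cultures with 100 ng of receptor plasmid and 100 ng of reporter per well. Include controls with neutral plasmid in place of receptor. Lyse about 9 hours after adding the mix. If only one run is possible, make it this one.
2. When material permits, prepare a dose series for harvest at 24 hours. Begin near 6 ng and double the amount until the response flattens. Hold reporter constant and equalize total DNA with neutral plasmid. A single modest reduction may still saturate the response.
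3. Compute fold induction as receptor signal divided by control signal from the same harvest. Relative activity is mutant induction divided by wild-type induction. Never pool doses or times.
4. Select conditions in which both constructs stand clearly above the control and still respond to additional time or plasmid. Harvest somewhat later if signals are near baseline. Harvest earlier or use less DNA if the curves level off together.
5. Immunoblot samples from the selected time and dose to confirm equal abundance.
6. Report each ratio with its time and dose. Separation at early times and low doses that closes at high doses supports greater potency. Agreement on the plateau leaves the question open.

The evidence for 9 hours is narrow, and the step that saturates is unknown. Establish the window afresh for each cell line and reporter. Some lines preserve a difference at 24 hours, others support no response, and responses that require differentiation may be too slow for early reading.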